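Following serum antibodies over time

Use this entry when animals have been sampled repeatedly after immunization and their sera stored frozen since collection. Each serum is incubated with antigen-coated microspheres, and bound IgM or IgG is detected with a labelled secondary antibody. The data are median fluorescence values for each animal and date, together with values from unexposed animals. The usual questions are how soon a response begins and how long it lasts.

Both answers depend on the weakest samples, which are the ones most easily lost in untreated serum. Complement survives freezing and appears to shield captured antibody from the detection reagent. Readings may be a half to a tenth of what they should be, even when positive controls pass.

1. **Prepare matched portions.** Choose early, peak, late and negative samples. Hold one undiluted portion of each at 56°C for 30 minutes to inactivate complement, and leave the other untreated. Longer or repeated heating can harm mouse IgM.
2. **Titrate them side by side.** Use twofold steps from 1:20 to 1:160, reading IgM and IgG separately. Plentiful IgG may emerge on dilution, but sparse IgM can be missed at every step without heat.
3. **Look for suppression.** Compute heated signal divided by untreated signal. Suspect interference when this clearly exceeds the ratio in negatives, or when untreated serum brightens on dilution.
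4. **Give each condition its own threshold.** Use the mean plus three standard deviations of about 25 negatives per isotype, dilution and treatment, because heat also lifts background.
5. **Fix one protocol for the whole series.** Take whichever best distinguishes weak responders from negatives. Heated serum at 1:20 is the first candidate, since it keeps scarce antibody concentrated.
6. **Verify the signal.** Heated samples should dim steadily with dilution, and uncoated beads should remain near background.
7. **Probe the mechanism.** Guinea pig complement, at about 4 units per 240 µL of diluted heated sample, should suppress the signal again. Reheating should bring back IgG, but IgM may return partly or not at all.
8. **Word the results carefully.** Negative means not detected under these conditions. A negative neutralization test may be too insensitive to overrule weak binding.

Experience differs among laboratories, and heat may also change epitope accessibility. Repeat the pairing for every new species or antigen, and keep heating only where it improves separation without harming the analyte.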